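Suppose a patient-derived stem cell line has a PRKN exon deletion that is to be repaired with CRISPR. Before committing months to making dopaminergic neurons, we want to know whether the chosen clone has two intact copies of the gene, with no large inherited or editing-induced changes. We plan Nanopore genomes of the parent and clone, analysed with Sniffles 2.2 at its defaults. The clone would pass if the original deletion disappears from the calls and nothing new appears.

Start with what the chromosomes contribute. Each copy supplies about half the reads at a locus, so local depth divided by the diploid baseline is approximately copy number divided by two. A heterozygous deletion gives 0.5, a duplication 1.5 and a triplication 2. A deletion also joins distant sequences, producing reads that cross the new junction.

The call file lies one step further on. Sniffles applies a coverage filter to long events, and it can reject a real PRKN deletion of about 250 kb while keeping a smaller one on the other allele. The parent could thus look like a simple carrier, and the repaired clone could look normal while still lacking part of one copy. Large gains, as seen at SNCA, can also raise depth without yielding a call, probably through a shortcoming of the caller.

It follows that the test must reach the evidence behind the calls.

1. Check the pipeline on a sample with a known large variant.
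2. Run the parent and clone alignments with defaults, then repeat with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This recovers the filtered deletion.
3. Since a looser filter might admit artefacts, require each added call to have both junction reads and the predicted depth.
4. Plot the depth ratio across all of PRKN and its flanks in both lines. Normalise each to its own diploid baseline, as dividing clone by parent would cancel a shared deletion.
5. Compare the plots with both call sets, and examine the repair site and each shift in IGV. Demand matching boundaries, since calls overlapping a gain can greatly overstate its size.
6. Confirm unmatched shifts by MLPA or optical mapping. Use mapping for gains, which can resist both relaxed settings and NGMLR realignment, and for assigning deletions to alleles.

Hold the differentiation until these steps are complete, and advance the clone only if the repair is present and two intact copies are supported throughout the gene.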